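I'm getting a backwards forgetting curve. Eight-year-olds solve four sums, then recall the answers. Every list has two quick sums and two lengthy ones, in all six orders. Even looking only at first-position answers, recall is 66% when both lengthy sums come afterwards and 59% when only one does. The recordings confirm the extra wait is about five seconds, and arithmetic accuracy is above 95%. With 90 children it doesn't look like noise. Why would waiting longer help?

Waiting probably isn't helping. With two of each type per list, two lengthy sums afterwards means the first was quick, whereas only one means the first was lengthy. Children recall lengthy sums' answers less well, possibly because intermediate totals compete with them. Your easier answers therefore wait longer, which can reverse the curve.

1. Compare quick and lengthy answers in the last position, where no sums follow, and check whether errors match intermediate totals more often than equally close numbers.
2. Re-estimate delay with target type and position fixed. For quick second-position answers, compare quick, quick, lengthy, lengthy with the two orders starting lengthy, quick. The preceding sum still differs, so this is only suggestive.
3. Next time, vary each sum's length independently, letting the number of lengthy sums per list vary. Model recall from child, position, own sum length and subsequent lengthy sums. Alternatively, use separate words as memory items.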